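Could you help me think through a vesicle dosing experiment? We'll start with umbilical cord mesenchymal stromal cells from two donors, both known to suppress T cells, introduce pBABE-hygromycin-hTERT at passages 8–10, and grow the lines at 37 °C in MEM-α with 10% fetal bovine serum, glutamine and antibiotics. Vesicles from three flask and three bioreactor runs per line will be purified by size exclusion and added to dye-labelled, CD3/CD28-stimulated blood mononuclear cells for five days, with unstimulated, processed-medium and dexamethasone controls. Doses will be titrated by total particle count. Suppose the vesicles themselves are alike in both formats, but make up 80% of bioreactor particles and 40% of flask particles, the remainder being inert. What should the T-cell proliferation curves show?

At any given particle count, your bioreactor preparation delivers twice as many vesicles as the flask preparation. Since the vesicles are alike and the remainder is inert, 10⁹ bioreactor particles should do the same job as 2 × 10⁹ flask particles.

One thing to consider is whether hTERT immortalization could remove the parent cells' suppressive activity. To erase the comparison, the loss would have to leave both preparations inactive across your whole dose range. Telomerase mainly prevents replicative senescence, and stromal cells immortalized this way generally retain their immunomodulatory properties, so I wouldn't expect that. A modest change in a line's potency would move both of its curves together and preserve their ratio.

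Carryover from the serum-containing medium could also affect proliferation, but it would need to rival the vesicles' effect to distort the curves. Size exclusion removes most soluble protein, the other particles are inert by your assumption, and your processed-medium control would reveal any remaining activity.

You should therefore see proliferation fall with dose in both formats, with more cells remaining dye-bright and fewer completing several divisions. On a logarithmic particle axis, the curves should have the same shape, with the bioreactor curve shifted twofold to the left, about 0.3 log units, giving half the flask IC50 within each donor line. Both should reach the same plateau if you dose high enough, although it needn't match dexamethasone. Replotted against actual vesicle number, the curves should overlap, because the bioreactor's advantage comes entirely from purity.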